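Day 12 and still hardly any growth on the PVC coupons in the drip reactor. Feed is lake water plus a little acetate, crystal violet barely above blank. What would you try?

I'd add nitrogen and phosphorus and reseed. Lake water plus acetate is often short of phosphorus, and a thin film on smooth PVC barely registers with crystal violet anyway.

First, stain one coupon with SYBR Green or DAPI and look at it, or swab it for ATP. Good coverage means the assay is the problem, so scrape a larger area and use ATP or cell counts. If it really is bare, I'd work through these:

- Strengthen the feed. Try 10 to 20 mg C/L as acetate, with 2 mg N/L as ammonium chloride and 0.2 to 0.5 mg P/L as phosphate.
- Make sure the acetate reaches the coupons. It gets eaten in an unsterile reservoir, so make feed daily or dose sterile concentrate separately.
- Give cells time to attach. Wash and lightly sand the coupons, then soak them for 24 hours without flow in fresh lake water plus a suspension of slime from lake stones.
- Check the wetting. Drips can run down PVC in one narrow track, leaving the rest dry, and sanding helps spread them.

Keep one channel on the old feed for comparison, and hold the reactor at 20 to 25 °C. You should see a difference within a week. If not, run one channel on 1:100 tryptic soy broth with a glass coupon beside the PVC, to separate a feed problem from a surface problem.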